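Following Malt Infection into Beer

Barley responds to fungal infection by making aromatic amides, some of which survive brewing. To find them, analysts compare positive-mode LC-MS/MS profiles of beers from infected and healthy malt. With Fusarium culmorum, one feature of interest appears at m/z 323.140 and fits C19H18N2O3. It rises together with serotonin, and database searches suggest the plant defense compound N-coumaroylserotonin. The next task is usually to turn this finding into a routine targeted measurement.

Choose the transition from the acyl ion in the sample's own spectrum. Coumaroylserotonin gives m/z 147.044, but expect this beer feature to give cinnamoyl at 131.050. Subtraction from the precursor leaves 192.090, placing the extra oxygen on the amine half. Formula, serotonin levels and overall spectral resemblance cannot reveal that shift, so an assay tuned on coumaroylserotonin may detect nothing. Start with 323.1 → 131.05, and check that spiked coumaroylserotonin elutes separately. The evidence is narrow and the amine unconfirmed, so keep the name putative and inspect each new matrix.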